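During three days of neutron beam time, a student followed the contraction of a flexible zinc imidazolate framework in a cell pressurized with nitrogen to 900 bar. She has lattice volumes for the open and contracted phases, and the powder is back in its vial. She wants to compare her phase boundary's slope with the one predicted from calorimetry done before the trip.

The usual approach divides Δv by the earlier entropy change, which assumes that the material survived unchanged. Yet hours in pore-entering gas, well short of amorphization pressures, can leave a transition displaced by tens of kelvin and much of the powder inactive, some as a dense polymorph.

Lattice-derived Δv describes switching crystals, whereas calorimetry averages over everything. Hence dT/dp = f·Δv/ΔS(total), with f = 1 − w(dense) − w(untransformed). Remeasure the recovered powder's ambient transition and ΔS(total), refine those mass fractions across that transition, and compare with a slope fitted to pressurized points alone.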